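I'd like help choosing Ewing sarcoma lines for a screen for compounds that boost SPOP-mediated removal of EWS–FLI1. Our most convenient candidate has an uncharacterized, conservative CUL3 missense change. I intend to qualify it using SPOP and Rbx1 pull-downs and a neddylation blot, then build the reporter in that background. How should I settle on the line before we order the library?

Pull-down and neddylation signals appear whenever the scaffold joins its partners and receives NEDD8, whether or not any substrate is destroyed. Expressed in cultured cells, CUL3 E358Q produces all those signals normally but fails to decrease EWS–FLI1. Should your variant do likewise, your screen could miss useful compounds.

Base the choice mainly on EWS–FLI1 abundance. Set up empty vector and a range of matched, subsaturating variant and wild-type CUL3 doses, free of proteasome inhibitor. Tune the assay until wild type produces an obvious decrease. Alongside it, compare how much substrate SPOP recovers, starting from equal substrate amounts. Good recovery cannot excuse poor clearance.

For additional evidence, silence CUL3 and SPOP in turn in the candidate and in wild-type lines, confirming the silencing. If only the wild-type lines accumulate substrate, the candidate's pathway is suspect, whatever the reason. Accumulation everywhere could just reflect partial function or a remaining normal allele.

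Keep the candidate if its variant equals wild type across doses and the line responds to silencing. If the variant consistently underperforms, confirm by half-life and build your reporter in a responsive wild-type line.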